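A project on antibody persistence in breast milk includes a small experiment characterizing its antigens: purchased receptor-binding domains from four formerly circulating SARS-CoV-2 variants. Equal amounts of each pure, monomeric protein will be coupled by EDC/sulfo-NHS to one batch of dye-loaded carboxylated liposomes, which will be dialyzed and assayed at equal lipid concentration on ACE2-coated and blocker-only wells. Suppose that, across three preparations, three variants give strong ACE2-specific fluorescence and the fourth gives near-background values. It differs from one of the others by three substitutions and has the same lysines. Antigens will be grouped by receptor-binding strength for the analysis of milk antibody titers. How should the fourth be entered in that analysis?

We can call the fourth a weak binder only if its liposomes carried comparable amounts of accessible, folded protein. Pure, monomeric starting material argues against aggregates, one liposome batch at equal lipid concentration largely controls dye loading, and the blocker-only wells account for nonspecific sticking. Three preparations make a handling slip unlikely, although they would faithfully repeat a problem in the chemistry.

What we equalized, though, was protein added, and we never measured protein attached. Having the same lysines gives the variants the same potential attachment sites, but does not guarantee the same reaction rate. Sulfo-NHS esters hydrolyze in competition with coupling, so the yield from dilute protein depends heavily on its concentration at the negatively charged surface. If the three substitutions alter charge, for instance by removing an arginine or adding an acidic residue, they could reduce that attraction or turn the ACE2-binding face toward the membrane. Since liposome capture depends on multiple contacts, a moderate loss of accessible protein could produce a steep fall in fluorescence. Any uncoupled protein retained during dialysis would also compete for ACE2.

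We are guessing about charge without the sequences, and three substitutions certainly can abolish binding. But this domain comes from a virus that circulated in people, so its native form must have bound ACE2 usefully. Near-background signal in a multivalent assay therefore points more toward the conjugate or the purchased lot than toward the variant's real affinity.

Entering it as weak would carry a high risk of building a reagent artifact into the milk analysis. We should enter its binding strength as undetermined, keeping its antibody titers but leaving it out of the grouped comparison until we have measured all four unconjugated proteins against immobilized ACE2, by biolayer interferometry or surface plasmon resonance. Those affinities should then set the groups.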